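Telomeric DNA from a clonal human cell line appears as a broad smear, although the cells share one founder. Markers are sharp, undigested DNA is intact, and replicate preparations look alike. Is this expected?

Yes, a broad smear is expected, even in a clone. The founder already had different telomere lengths at its roughly 92 chromosome ends, and uneven shortening and elongation add variation with every division. Each terminal restriction fragment also carries a variable stretch of subtelomeric DNA.

Your sharp markers, intact DNA and matching replicates argue against gel trouble or degradation, so go ahead and quantify. Using an unsaturated exposure, subtract background and calculate mean length as ΣOD / Σ(OD/L), where OD is the signal and L is the fragment size at each position. This corrects for longer telomeres binding more probe.

For comparisons, record the population doubling and run the same reference DNA on every gel, since a clone's length can drift in culture.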